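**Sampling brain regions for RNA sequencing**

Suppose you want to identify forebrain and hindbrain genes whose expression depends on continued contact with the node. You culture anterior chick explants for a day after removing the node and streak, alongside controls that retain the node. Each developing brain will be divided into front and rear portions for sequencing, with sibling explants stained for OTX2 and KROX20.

Your sample labels depend on position reflecting identity. In loosely confined explants with an open slot, the neural halves often collide and protrude backwards, so the rear sample may contain forebrain. That swap would masquerade as node-dependent expression.

Before incubation, push the cut edges into contact. Then burn spots in the vitelline membrane closely around the whole explant, using a soldering iron at about 250°C, and record orientation. Confine controls equally. Because the success rate is unmeasured, confirm midline healing and OTX2 ahead of KROX20 in siblings before sequencing.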